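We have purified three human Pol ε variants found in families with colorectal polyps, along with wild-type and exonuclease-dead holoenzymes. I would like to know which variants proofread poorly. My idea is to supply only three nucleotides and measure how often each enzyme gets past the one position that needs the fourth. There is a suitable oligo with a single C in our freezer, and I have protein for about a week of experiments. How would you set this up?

Order three more templates, with a unique A, G and T respectively, and base your conclusions on those. When dGTP is absent and the other nucleotides are at 200 µM, wild-type Pol ε tends to insert A opposite C and carry on, roughly matching exonuclease-dead enzyme. Your freezer oligo could make all three variants look normal, although it may still expose a mutator as strong as P286R.

Begin by measuring extension with all four dNTPs, and choose amounts of the five enzymes that give equal activity.

Next, pilot the two controls on every template. Experience differs between laboratories and the evidence covers few sequences, so use only templates on which you see clear separation.

Prepare a mix lacking dTTP for A, one lacking dCTP for G and one lacking dATP for T. Supply each remaining nucleotide at 200 µM, since at roughly 5–35 µM even the controls may be indistinguishable. Add several hundred times more primer-template than enzyme, so that a released polymerase seldom returns to a stalled strand.

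Run the reactions at 37 °C, quench aliquots at one, two, three and four minutes, and resolve them on a denaturing gel. Percent bypass is 100 × full-length / (full-length + stalled), with unextended primer excluded. Check that product builds up, plenty of primer is left and the percentage holds level, then average. An upward drift calls for less enzyme or shorter incubations.

Should wild type stay high on the new templates, check that it excises a mismatched primer end without dNTPs, and repeat with separately sourced nucleotides and oligos.

Finally, rank the variants against both controls. Do not translate that order into clinical risk, because even the hypermutator V411L need not exceed exonuclease-dead enzyme here.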